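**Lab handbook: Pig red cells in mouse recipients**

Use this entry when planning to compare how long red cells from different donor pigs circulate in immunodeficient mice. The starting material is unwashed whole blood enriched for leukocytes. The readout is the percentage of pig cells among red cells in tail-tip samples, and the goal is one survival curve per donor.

1. **Pilot the material in 3–5 mice, sampling at 2, 5, 30, 120 and 240 minutes.** The equivalent human product can give rising frequencies for 2–4 hours in NSG mice, so simply dividing by the 5-minute value can inflate survival. For pig blood, this is a risk to check.
2. **Investigate any rise with a mouse red cell tracer and a second sampling site.** Also inspect events outside the singlet gate. The cause is unsettled even for human cells, with returning cells and early undercounting both possible.
3. **Give all groups equal cell doses.** Normalization may not remove dose effects.
4. **List raw frequencies with relative survival.** Calculate the latter as 100 × later frequency ÷ baseline frequency. It hides all earlier loss, which occurs even with leukoreduced human cells.
5. **Let the pilot decide the preparation.** If values only drop, keep a fixed 5-minute baseline, or 2 minutes when early loss matters. If they climb, fit no half-life and try leukoreduced packed cells first, since their human counterparts decline without rebound.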